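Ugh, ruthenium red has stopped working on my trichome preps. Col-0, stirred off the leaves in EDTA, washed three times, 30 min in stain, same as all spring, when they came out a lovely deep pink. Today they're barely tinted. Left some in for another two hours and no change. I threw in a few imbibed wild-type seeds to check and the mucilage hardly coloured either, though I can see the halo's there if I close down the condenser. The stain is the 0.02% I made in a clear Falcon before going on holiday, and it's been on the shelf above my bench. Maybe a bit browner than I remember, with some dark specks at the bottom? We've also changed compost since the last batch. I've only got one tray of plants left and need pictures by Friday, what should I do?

Your stain has almost certainly gone off. Ruthenium red degrades in solution, especially in light, and the browning and specks fit. The seeds have mucilage but won't colour, which clears your compost and prep.

Make fresh 0.02% (2 mg in 10 ml of distilled water) in a foil-wrapped tube. Before touching your last tray, test it on imbibed seeds, which should turn pink within 30 minutes. Then restain today's trichomes if you kept them, as they may give you your pictures. Otherwise, harvest just part of the tray.

If the seeds stay pale, borrow another lab's powder today. Failing that, 0.05% toluidine blue shows pectin, though less selectively. Give it about an hour, as gently stirred trichomes take it up slowly. Keep the new ruthenium red dark in the fridge, and remake it weekly.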